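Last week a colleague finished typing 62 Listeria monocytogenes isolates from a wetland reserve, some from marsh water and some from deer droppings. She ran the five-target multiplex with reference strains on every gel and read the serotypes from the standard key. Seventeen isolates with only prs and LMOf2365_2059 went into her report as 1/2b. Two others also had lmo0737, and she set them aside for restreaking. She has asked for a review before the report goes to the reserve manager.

The bench work is sound, but the seventeen assignments go beyond the evidence. Water and wildlife collections may contain strains whose markers no longer match their antigens. A 4b isolate of sequence type (ST) 782 gives those two bands because LMOf2365_1900 is absent. Some 1/2a isolates, including members of ST1055, give them through loss of lmo0737 and gain of LMOf2365_2059. Controls and reruns cannot detect either case, so her report may overstate 1/2b at the expense of both serotypes.

She should relabel the seventeen "PCR profile IIb, serotype unconfirmed" and sequence them. Each serotype should then come from core-genome clustering with references whose serotypes are known, with the clone identified too. Serology using the entire O and H panels is an acceptable substitute.

The two three-band isolates belong in that batch. If their pattern survives purification, it is real and suggests 1/2a, although the evidence for that is limited.

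Nobody knows how common these exceptions are in nature. She can report her own rate as the fraction of checked IIb isolates that change serotype.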